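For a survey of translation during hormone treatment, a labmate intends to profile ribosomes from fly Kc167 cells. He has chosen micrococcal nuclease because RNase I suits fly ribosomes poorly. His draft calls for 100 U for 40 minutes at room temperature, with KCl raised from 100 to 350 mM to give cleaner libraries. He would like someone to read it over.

The enzyme is a sensible choice, but the added salt may defeat its purpose. Kc167 cells give abundant 3′UTR reads after mild digestion in high salt. The dependence on conditions is established in human U2OS cells, where the share climbs to around a fifth at 350 mM and drops with either 100 mM salt or more digestion. Not every lab gets the same result, so he needs to measure the response in his fly cultures.

He should split one harvest before lysis and prepare his draft recipe, a 100 mM version, and a 350 mM version digested with 600 U for 2.5 hours. Each needs duplicate libraries and the same ribosome isolation. If either alternative lowers the 3′UTR share by more than the duplicates disagree, he should adopt it. If all three look alike, they could all be overdigested or underdigested, so he should try a different dose range, and keep his usual protocol if they still agree. Treated and untreated cells should then get exactly the same salt, detergent and digest.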